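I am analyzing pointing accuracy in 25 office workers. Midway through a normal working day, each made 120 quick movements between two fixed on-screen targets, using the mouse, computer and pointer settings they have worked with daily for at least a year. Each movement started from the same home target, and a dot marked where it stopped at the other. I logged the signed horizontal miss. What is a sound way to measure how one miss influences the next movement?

The ordinary regression over each worker's entire recording is appropriate here.

The situation that would call for something else is a session in which people must first work out how far the pointer travels for a given hand movement. That learning produces large initial misses on the same side, which can control the fit and make the rate too low. One then has to isolate the later, stable trials. Your workers were using their everyday mouse and settings in the middle of their working day, so they arrived knowing the mapping. Their first movements are as relevant as their last, and keeping them improves precision.

I would proceed as follows for each worker.

1. Arrange the 120 errors chronologically, coding overshoots as positive and undershoots as negative. Do not take absolute values, because the direction of each adjustment matters.
2. Look over a plot for logging faults, as you would with any dataset.
3. Subtract each error from the one that follows it, giving 119 changes.
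4. Regress those changes on the preceding errors: e[t+1] − e[t] = b0 + b1·e[t]. Include the intercept to allow for a slight habitual undershoot, and use a robust fit, such as bisquare, to handle accidental clicks.
5. Reverse the sign of b1 to obtain the rate. If the slope's 95% confidence interval runs from L to U, the rate's interval runs from −U to −L.
6. Permute the errors, say 1,000 times, and repeat the fit to see what rates arise when order carries no information.
7. Tabulate the rate, its interval, the permutation range and the number of movements used.

Expect the permuted rates to cluster near one, since the measure approximates one minus the correlation between neighboring errors. A worker who scores one has therefore not necessarily corrected each miss completely. Present the values as indices of trial-to-trial behavior.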